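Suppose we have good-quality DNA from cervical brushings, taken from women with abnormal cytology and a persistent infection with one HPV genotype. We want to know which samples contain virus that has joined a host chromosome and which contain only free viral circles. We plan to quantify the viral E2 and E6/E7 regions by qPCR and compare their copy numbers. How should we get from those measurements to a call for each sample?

Start with what the reaction counts. A template contributes only if the stretch between its primers is continuous. An intact circle therefore contributes once to every amplicon. Integration opens the circle and often deletes part of it, while usually keeping E6/E7.

Let N be the number of E6/E7 copies, and let d of them be broken or deleted within a chosen amplicon. That amplicon's ratio to E6/E7 is

R = (N − d)/N = 1 − d/N.

A break anywhere else adds nothing to d. Since HPV breakpoints vary, an integrant can leave the E2 ratio at 1. The E2 test misses about a quarter of integrations, mostly in this way.

It follows that the amplicons must cover the places where breaks fall. Measure E1, E2, E4/E5, L2 and L1 with 1–2 kb amplicons that together span E1 through L1. Use genotype-specific primers, hydrolysis probes and separate standard curves, and divide each quantity by E6/E7. One interrupted region is enough, so call integration when the smallest ratio is below 0.9. Misses then fall to under a tenth, with specificity almost unchanged.

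This reasoning requires intact templates to give ratios near 1. Test about ten replicates of intact plasmid in human DNA, and correct the amplification or cutoff if they fall below 0.9. Also run a known integrant such as SiHa and 30–50 of your samples with normal E2 ratios, confirming a few repeatable drops outside E2 by junction sequencing.

Finally, R reaches 0.9 only when d/N reaches a tenth. One disrupted copy among 49 intact ones gives 0.98. Above roughly 40 copies per cell, even the panel misses about a quarter of integrations, so estimate load against a host gene and flag those negatives.

For these brushings, run all six viral reactions and reserve "presumed episomal" for samples in which all five ratios hold.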